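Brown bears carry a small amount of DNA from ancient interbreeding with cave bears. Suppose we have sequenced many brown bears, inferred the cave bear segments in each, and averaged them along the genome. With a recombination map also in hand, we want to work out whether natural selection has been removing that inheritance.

Most people would correlate ancestry with recombination in small windows. But consider how the map arises.

After t generations, tracts measure about 1/(tr) bases, with r in Morgans per base. Detection probability s increases with length, so it decreases with r. Ignoring false positives, observed frequency is approximately s times true frequency. Even neutral ancestry can therefore correlate negatively with recombination, opposing the positive signature of purging. Adding bears does not remove s, which depends on caller and posterior threshold.

We thus need several callers and thresholds, and a way to separate the scales that windows blend. On an even grid, calculate at every position d = (left block mean − right block mean)/2, doubling block width successively. These are maximal overlap Haar wavelet coefficients. For two signals, each scale gives ρ = mean(d₁d₂)/√[mean(d₁²)mean(d₂²)]. Weight chromosomes by length and jackknife over them.

Calculate ρ between maps first. Expect little agreement at tens to hundreds of kilobases and strong agreement only beyond several megabases, though bears may differ. Interpret ρ with recombination only where maps concur, remembering that shared biases can survive.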